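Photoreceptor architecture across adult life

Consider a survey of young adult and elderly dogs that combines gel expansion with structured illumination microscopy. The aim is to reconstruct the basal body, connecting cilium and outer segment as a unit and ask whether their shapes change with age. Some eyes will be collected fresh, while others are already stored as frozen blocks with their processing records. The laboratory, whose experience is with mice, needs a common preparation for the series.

The decisive choice is how long the eyecup spends in paraformaldehyde (PFA). **Use 4% for 3 hours, followed by 2% for 24 hours.** Workers trained on mice often stop at 15 minutes for fear of restricting expansion or masking epitopes. In dogs, that leaves severe outer segment distortion beside normal-looking cilia, a pattern easily mistaken for degeneration. Finer optics cannot repair it. Prolonged fixation retains shape better, while ciliary widths and protein positions remain comparable.

For fresh eyes, take out the cornea, lens and vitreous before fixing. Afterward, collect 5 mm punches and free the neural retina from the pigment epithelium. Anchoring takes place overnight at 37°C in 2% acrylamide and 1.4% formaldehyde. A 90-minute monomer infiltration without initiators precedes gelation with initiators, which takes 45 minutes on ice and 60 minutes at 37°C. Finish with an unshortened 90-minute denaturation in SDS buffer at 95°C, followed by expansion and staining.

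From the archive, select blocks whose records show similar fixation. These can work as 20 µm cryosections even after a decade, although mild outer segment damage is expected, probably from cutting. Favor unfrozen punches for shape measurements, and compare ages within one preparation type.

Quality control treats preservation and enlargement as different questions. Rhodopsin and cone arrestin labeling, read alongside an unexpanded section, reveals breakage and swelling. The ratio of final to initial gel diameter should approach 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be near 3.8, provided this mouse reference applies. The axoneme should enclose centrin and be surrounded by CEP290.

This schedule is a starting point supported by limited, largely visual evidence. Test faint antibodies on matched tissue under short and long fixation, and do not count on seeing fine rod actin filaments. Blocks prepared with other fixatives need their own validation.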